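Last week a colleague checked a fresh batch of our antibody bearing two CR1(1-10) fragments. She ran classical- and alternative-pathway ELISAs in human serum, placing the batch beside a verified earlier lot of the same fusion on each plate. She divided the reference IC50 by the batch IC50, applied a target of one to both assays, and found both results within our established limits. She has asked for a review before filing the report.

Her shared target is correct. Separate targets are needed when the reference is monomeric CR1(1-10). Against that, a bivalent fusion is about twice as potent in the classical pathway but about 6 to 12 times as potent in the alternative pathway, probably because it binds clustered C3b with both units. Her reference, however, is the same bivalent molecule. Any benefit from paired binding appears in both IC50 values and cancels on division. A sound batch should therefore give about one in each pathway, and she can file the report as written.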